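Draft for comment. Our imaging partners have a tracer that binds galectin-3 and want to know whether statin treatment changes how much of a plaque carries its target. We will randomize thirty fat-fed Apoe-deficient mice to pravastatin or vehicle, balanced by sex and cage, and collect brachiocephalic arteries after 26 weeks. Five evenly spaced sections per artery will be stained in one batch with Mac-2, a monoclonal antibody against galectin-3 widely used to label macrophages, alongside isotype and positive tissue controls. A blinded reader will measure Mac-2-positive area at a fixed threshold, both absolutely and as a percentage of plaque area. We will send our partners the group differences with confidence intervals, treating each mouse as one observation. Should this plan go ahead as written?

The quantity requested is the share of plaque carrying galectin-3, so the test of this plan is whether that quantity survives the route from mouse to reported difference.

During treatment, pravastatin could alter macrophage numbers, galectin-3 expression per cell, or both. Plaque smooth muscle cells are also known to acquire galectin-3, and the protein can be secreted. Mac-2 area could therefore mislead as a measure of macrophage content. That objection falls away here, because the antibody's antigen is the tracer's target. Galectin-3 counts whichever cell made it, and reduced expression in surviving macrophages is a relevant change. Statins also tend to lower cholesterol poorly in Apoe-deficient mice, but the comparison does not depend on lipid lowering.

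At collection, plaques may differ in size between groups. A percentage alone could then rise merely because unstained tissue had shrunk, but reporting absolute area alongside it exposes that case. Sectioning keeps only a sample of each uneven lesion, and five evenly spaced levels limit that noise without favouring either group.

Staining opens up intracellular protein that a circulating tracer might never reach. This would matter for a prediction of uptake in living animals, whereas the partners have asked how much plaque carries the target. Nonspecific antibody retention, particularly in necrotic regions, is checked by the isotype control. Positive tissue would reveal a failed stain, and a single batch removes variation between runs.

At measurement, a fixed threshold discards differences in intensity among positive pixels. That is acceptable for an endpoint of spatial extent, and a blinded reader applies the same definition to both arms. The sections then collapse to one observation per mouse, avoiding inflated precision, while balanced allocation keeps sex and cage from tracking treatment. Fifteen mice per arm gives intervals of roughly three quarters of a standard deviation either way, so a modest effect may remain uncertain, as the report will show.

Confidence is high that the measurement matches the partners' question. The plan should go ahead as written.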